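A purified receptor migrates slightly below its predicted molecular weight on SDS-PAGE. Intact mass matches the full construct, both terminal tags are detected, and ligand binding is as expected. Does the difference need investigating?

No. Membrane proteins commonly run a little below their predicted molecular weight because they bind SDS differently from the soluble marker proteins and often remain partly folded. The matching intact mass and both terminal tags rule out truncation, and the expected ligand binding shows that you have folded receptor.

Record the apparent weight alongside the gel type, ladder and sample treatment, since each can shift it, and keep the image as a reference for future preps. Then carry on with your experiments.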